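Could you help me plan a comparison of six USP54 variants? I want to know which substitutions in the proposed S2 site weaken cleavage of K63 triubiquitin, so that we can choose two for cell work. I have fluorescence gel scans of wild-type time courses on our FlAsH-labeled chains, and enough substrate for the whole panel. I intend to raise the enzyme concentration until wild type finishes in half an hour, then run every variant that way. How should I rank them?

Replace the substrate before ranking anything. FlAsH impairs USP54, so your wild-type reference probably reads low, and weakened variants could look dead. Extra enzyme would conceal this. There is no established correction, and you cannot assume that the effect cancels between variants.

1. Rebuild the triubiquitin with a proximal ubiquitin whose last glycine is replaced by a short tail containing one cysteine.
2. Attach TAMRA–maleimide, using 1.1 equivalents in PBS with 1 mM TCEP for an hour at room temperature. Quench with 5 mM DTT, dialyze, and run size exclusion.
3. Choose the enzyme concentration on unlabeled chains, starting from 300 nM wild type and 3 µM substrate.
4. Confirm by Coomassie that labeled and unlabeled chains disappear equally fast under identical conditions.
5. Sample each variant over 1–60 minutes, fit the remaining triubiquitin fraction to exp(−k_obs·t), and rank the apparent rates against wild type.

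Inspect the earliest products too. Fluorescent monoubiquitin marks the usual proximal cut, whereas fluorescent diubiquitin marks a distal cut. While you rebuild, unlabeled chains can provide a provisional ranking.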